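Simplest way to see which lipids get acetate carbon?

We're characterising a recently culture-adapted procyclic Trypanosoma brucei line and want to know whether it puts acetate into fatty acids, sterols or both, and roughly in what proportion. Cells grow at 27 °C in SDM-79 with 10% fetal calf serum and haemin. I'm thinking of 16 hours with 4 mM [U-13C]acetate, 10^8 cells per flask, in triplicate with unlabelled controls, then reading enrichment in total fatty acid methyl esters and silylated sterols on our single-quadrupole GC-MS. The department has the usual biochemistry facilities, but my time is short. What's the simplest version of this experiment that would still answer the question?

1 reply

Your GC-MS can detect this labelling in principle, so the issue is how much work lies between the spectra and a proportion. Enrichment tells you what fraction of a pool is labelled, whereas you want to know how much acetate carbon went into each pool. A small, well-labelled sterol pool could hold less of it than a large, barely labelled fatty acid pool. You would need calibrated amounts and natural-abundance corrections for every significant species, across two derivatisations.

The medium makes that harder. Procyclics make their own acetate from the glucose and threonine in SDM-79, feed leucine into sterols, and take up unlabelled serum lipids. Modest incorporation could therefore be spread thinly over many isotopologues, where a single quadrupole struggles to distinguish it from background. Removing those nutrients would help the signal but change the metabolism you are characterising, so leave the medium alone. Sixteen hours is also fine, since you want accumulated product, provided the cells are still growing.

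What does simplify things is changing the isotope. With carbon-14, counts in each lipid class directly measure the tracer deposited there, without pool sizes, derivatisation or unlabelled cultures. You lose the identities of individual lipids, but you haven't asked for those. Esterification could confuse the split, because a steryl ester may carry label in either half, but saponifying first takes care of that.

I would keep your triplicates and 4 mM acetate, now unlabelled, and add about 10 µCi of [U-14C]acetate per 10 mL culture. Wash the cells, saponify, acidify, extract into hexane and run one silica TLC plate in hexane, diethyl ether and acetic acid (70:30:1) beside fatty acid and ergosterol standards. Phosphorimage it, or scrape and count the bands, and take their ratio. I'm fairly confident this is your quickest adequate answer. Just confirm before ordering that you can work under a departmental carbon-14 authorisation, as obtaining a new one would erase the time saved.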